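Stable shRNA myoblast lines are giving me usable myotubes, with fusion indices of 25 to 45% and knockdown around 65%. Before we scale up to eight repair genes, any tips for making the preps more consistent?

Those are workable numbers, and the biggest gain will probably come from fixing cell density at the switch to differentiation medium. Seed by count and switch at the same interval each time, at about 80 to 90% confluence.

- Bank each pool early and use it within about five passages of thawing. Keep stocks below 60 to 70% confluence, since crowding erodes their ability to fuse.
- Reserve enough of one serum lot for all eight genes, and keep the coating and feeding schedule constant. Add insulin fresh if you use it.
- Make every line from the same parental passage at a similar MOI, with a scrambled control alongside. Drop the selection antibiotic during differentiation.
- Assay on a fixed day, choosing myotubes within a preset range of width and nuclear number, so that variable fusion matters less.
- Keep sister wells for fusion index and knockdown on the assay day, because knockdown in myoblasts may not match that in myotubes.

I'd scale up in batches of two or three genes, with two hairpins each and three independent differentiations. Set an acceptance threshold on the scrambled control, such as 25% fusion. If one knockdown repeatedly fuses poorly beside a good control, as can happen with annexin A5 or A6, that may be biology, since repair and fusion share machinery. For that gene, use an inducible hairpin or transduce parental cells about eight hours into differentiation. That timing may not work in every line, so check fusion and stain for knockdown in a pilot well.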